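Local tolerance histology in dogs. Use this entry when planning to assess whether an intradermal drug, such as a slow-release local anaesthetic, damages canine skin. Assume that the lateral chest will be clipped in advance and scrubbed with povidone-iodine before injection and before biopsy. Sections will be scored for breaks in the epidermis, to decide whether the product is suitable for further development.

1. Allow for injury from site preparation. In healthy horses, shaving plus chlorhexidine scrubbing creates microscopic ulcers in uninjected skin, even when shaving precedes biopsy by days. This is not established for dogs, clippers or iodine, so start with a check.
2. Sample uninjected patches from two or three dogs at the intended times. Compare undisturbed skin with skin that is only shaved, clipped then scrubbed, or shaved then scrubbed. Use masked H&E reading, since inspection of the animal can miss these lesions.
3. If preparation causes ulcers, try removing hair immediately before biopsy, or cleansing more gently if scrubbing seems responsible. Confirm the result histologically, because these are only candidate remedies.
4. Give every study dog a saline site on the opposite chest wall and a prepared site without injection. Match all handling, including biopsy anaesthesia, so that the product's contribution can be separated.
5. Hold the product responsible only for ulcers over and above those controls. Comparable damage in both cannot establish safety, so in that case revise the preparation and repeat the assessment before clearing the product.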